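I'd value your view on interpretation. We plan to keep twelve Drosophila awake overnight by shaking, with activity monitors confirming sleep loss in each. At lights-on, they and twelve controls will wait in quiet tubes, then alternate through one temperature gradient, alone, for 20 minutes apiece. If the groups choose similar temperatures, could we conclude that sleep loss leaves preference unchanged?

One might doubt that the shaking works, but your monitors will settle that.

The weakness is that you would be measuring a temporary state through a slow queue. Subjects recover while they wait, so the group average understates the effect.

Your trials total eight hours before handling. The warm shift after deprivation, roughly 1–2°C, disappears with two hours of recovery sleep, and most of your flies will have that opportunity. You could dismiss a real effect.

Single flies settle in about three minutes, and one reading then is much like one at twenty. The evidence is thin, so confirm this on your runway by comparing 3, 10 and 20 minutes with about a dozen flies each. Then read each experimental fly once at three minutes. With up to two minutes of handling, all 24 fit into two hours. Keep alternating with controls, and stagger the end of shaking so that every deprived fly has the same brief recovery before its test.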